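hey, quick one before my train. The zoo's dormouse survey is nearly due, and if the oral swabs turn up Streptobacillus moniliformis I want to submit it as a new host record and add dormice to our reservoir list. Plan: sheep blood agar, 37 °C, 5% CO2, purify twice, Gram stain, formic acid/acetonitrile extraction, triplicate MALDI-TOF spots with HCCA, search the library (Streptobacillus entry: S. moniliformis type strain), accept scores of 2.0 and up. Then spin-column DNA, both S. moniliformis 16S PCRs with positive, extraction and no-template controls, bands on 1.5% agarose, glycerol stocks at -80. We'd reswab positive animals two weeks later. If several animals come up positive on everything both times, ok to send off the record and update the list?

What matters for a host record is whether your tests can tell S. moniliformis from its nearest relatives. Contamination is a small worry, given purified colonies, extraction and no-template controls, and repeat recovery from several animals. The reswab also argues against fleeting carriage. The organism is fastidious and easily overgrown, but that would cost you positives without undermining the ones you get.

The MALDI library is a more serious concern. With only one Streptobacillus entry, a relative such as S. notomytis, S. ratti, S. felis or an undescribed species has no better match available. It might score below 2.0, but you cannot count on that, and triplicate spots would only repeat the same comparison. Colony appearance and Gram staining will not separate them either.

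The PCRs look like independent confirmation, but 16S is very similar across this genus, and primers designed for S. moniliformis can amplify its relatives, giving bands of the same size. All your tests could therefore agree, on both visits, and still give the wrong name, though labs have had mixed results on whether relatives pass these tests. That is a realistic possibility here, because Streptobacillus species tend to be associated with particular hosts, and dormice are only distantly related to rats. A new host is just where you might find a different species.

The reservoir listing would inherit any error, implying that dormice carry the established rat-bite fever agent when their organism's ability to infect people might be unknown. Your results would support repeated oral carriage of a Streptobacillus species.

I would run the survey with one addition before sending the record or updating the list: sequence the genome of one stocked isolate per positive animal and compare it with the Streptobacillus type strains. Proceed under the name S. moniliformis only if average nucleotide identity to its type strain exceeds roughly 95 to 96 percent. I cannot predict which species you will find, but I am confident that the risk of misnaming it is too high without that check.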